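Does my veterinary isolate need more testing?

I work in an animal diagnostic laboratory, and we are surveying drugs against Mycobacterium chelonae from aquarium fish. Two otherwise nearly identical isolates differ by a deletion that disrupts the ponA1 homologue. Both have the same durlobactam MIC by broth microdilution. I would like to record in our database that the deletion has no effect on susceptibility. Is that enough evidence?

Not yet. In the related M. abscessus, losing PonA1 can lift the durlobactam MIC over sixteenfold on agar with little or no movement in broth. Whether M. chelonae behaves likewise is unknown, so check directly.

Spot both isolates side by side on 7H10 agar with twofold durlobactam dilutions, about 1–128 mg/L, and drug-free controls. Validate incubation for your species, which prefers about 30 °C. A repeatable fourfold or greater increase in the deletion isolate suggests reduced susceptibility. Meanwhile, enter "no difference in broth; resistance not excluded."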